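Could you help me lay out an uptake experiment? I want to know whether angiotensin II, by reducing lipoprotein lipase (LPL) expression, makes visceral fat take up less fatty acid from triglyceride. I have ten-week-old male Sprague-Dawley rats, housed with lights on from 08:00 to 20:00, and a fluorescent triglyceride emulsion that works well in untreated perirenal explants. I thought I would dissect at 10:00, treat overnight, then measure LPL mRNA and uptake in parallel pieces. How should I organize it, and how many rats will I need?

Move your dissection to 14:00, six hours after your lights come on. Your question assumes that LPL expression drops, and whether it does depends on the rat's state when the fat is removed, even after a night in culture. Tissue responds at the middle and end of the light period, but shows no detectable suppression at its start. This parallels the abundance of phospholipase C β4 (PLCβ4), which carries the signal. Your 10:00 slot is untested and near the unresponsive point, and a full stomach won't compensate. Unchanged uptake could then mislead you completely.

Here is the order I would work in.

1. Skip the fast that often precedes lipid work, as twelve hours without food can erase the effect. Put chow and water in the holding cages too.
2. Euthanize the first rat at 14:00 and the others soon after, writing down the times. Dissect immediately and snap-freeze a piece from each.
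3. Use only perirenal fat, since inguinal fat shifts LPL the opposite way. Give every rat its own vehicle and hormone wells for both readouts.
4. Fix the preincubation length, then treat for 18 hours. Include 1 µM angiotensin II as a benchmark, although it is well beyond physiological levels.
5. Subtract reference-gene Ct from LPL Ct to get ΔCt, then vehicle ΔCt from treated ΔCt to get ΔΔCt. Relative expression is 2^(−ΔΔCt).
6. Start with a small run at 08:00 and 14:00, testing the difference in ΔΔCt, because this schedule is a lightly supported default. Size the main experiment from the variation between rats in ΔΔCt and in paired uptake differences.
7. Interpret uptake once suppression is confirmed. If it is missing, look at your time log, the feeding and PLCβ4 protein in the frozen pieces. Phorbol myristate acetate at 10-100 nM acts beyond PLCβ4 and will show whether the remaining pathway works.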